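Dear colleague,

When a reagent reaches your readout by two routes, subtraction awards both to the route you had in mind.

Physiologists silence sensory nerves with capsaicin and call the lost blood vessel dilation neural. But the peptide it releases also suppresses nitric oxide from the vessel lining, inflating the nerves' share. The usual control looks normal because other signals compensate.

Biochemists count the labelled antibody fragment displaced by unlabelled fragment as receptor binding. Yet with a cell-penetrating peptide attached, some is displaced even from cells thought to lack the receptor, possibly from nonspecific contacts. In both fields, the customary control misses the second route.

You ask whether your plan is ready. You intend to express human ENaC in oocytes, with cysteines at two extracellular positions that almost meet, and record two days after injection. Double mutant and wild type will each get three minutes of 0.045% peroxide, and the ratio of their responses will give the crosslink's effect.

That ratio assumes that your control experiences everything except the link. However, each new cysteine can also react alone. Current lost that way, like the missing nitric oxide, would swell your estimate. Single mutants are your receptor-negative cells, exposing what happens where the intended pair cannot form.

In mouse ENaC, peroxide can inhibit strongly through one unpaired engineered cysteine, beyond rescue by DTT. The evidence covers one pair, so test both your singles for extra loss that persists after two minutes of 10 mM DTT.

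The cleaner treatment in mouse is 1 µM copper sulfate for about 40 seconds, which links the pair without inhibiting controls. Such doses reportedly inhibit human ENaC, though, so try wild type first. Then compare both reagents on all four constructs, confirm that the double mutant's specific change survives washout and reverses with DTT, and take your estimate from whichever disturbs the controls least.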